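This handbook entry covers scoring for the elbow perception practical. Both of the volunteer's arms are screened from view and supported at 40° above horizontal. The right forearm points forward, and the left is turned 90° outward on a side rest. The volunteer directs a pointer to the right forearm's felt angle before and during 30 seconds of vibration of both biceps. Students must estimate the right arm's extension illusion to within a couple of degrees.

Vibrating the opposite biceps cuts a pointed extension illusion by roughly a fifth when the forearms lie parallel in front of the body. Here the left forearm faces outward, which largely removes that influence, so ordinary scoring applies.

1. Subtract each vibrated judgement from its baseline, because a lower angle means more perceived extension.
2. Average the repeats for each volunteer to reduce pointing noise.
3. Report that mean without adjustment, because any remaining contribution from the left arm, around half a degree, is well within the required tolerance.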